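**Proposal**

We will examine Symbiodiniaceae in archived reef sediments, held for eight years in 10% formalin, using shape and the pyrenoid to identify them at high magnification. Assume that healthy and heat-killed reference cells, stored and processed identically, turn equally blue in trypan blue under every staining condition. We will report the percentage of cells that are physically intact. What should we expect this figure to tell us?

**Review**

Confusion with other algae is the natural worry, but your identification step addresses it.

Settling for morphology after preservation can waste information, because a detectable difference may persist in dead material. Indeed, Symbiodiniaceae fixed alive in 10% formalin reportedly remain golden-brown during brief trypan blue staining, while those already dead turn blue. That would ordinarily make me ask for dye counts.

The difference has to survive the exact treatment, however, and your assumption about the reference cells rules this out. When known healthy cells stain like killed ones, color cannot classify the unknowns.

Intactness is the proper fallback here. Expect it to describe physical condition, and probably to exceed the fraction originally alive by an unknown amount. Count intact and damaged cells as proposed, and report the result as percent intact.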